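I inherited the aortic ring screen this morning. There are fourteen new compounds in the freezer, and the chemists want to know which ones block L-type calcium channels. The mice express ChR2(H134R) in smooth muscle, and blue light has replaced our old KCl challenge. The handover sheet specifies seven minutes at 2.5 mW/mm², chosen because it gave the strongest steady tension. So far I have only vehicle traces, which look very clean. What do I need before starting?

That "strongest steady tension" worries me. At this brightness, ChR2 apparently supplies calcium directly, so even complete L-type block might remove only a fifth of the force. I would probably be alkalinizing the cells too.

First I'll run intensity curves from 0.01 to 7 mW/mm², without and with 1 µM nifedipine. I'll screen fresh rings below the brightest setting where nifedipine removes 95% of tension, checking intracellular pH if I exceed 0.1. I may keep only a third of maximal force, but it will be force that a blocker can abolish.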